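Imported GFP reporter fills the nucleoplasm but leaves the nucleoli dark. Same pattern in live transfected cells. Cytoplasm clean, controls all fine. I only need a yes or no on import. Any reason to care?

No, there's no reason to care. Score it as positive for import. Nucleoplasmic signal with dark nucleoli is the normal appearance of many GFP reporters, and with a clean cytoplasm and well-behaved controls, you have your answer.

Nucleoli are densely packed with RNA and protein, so a soluble reporter with no affinity for their components tends to be partly excluded. Some reporters do collect there, often because they carry a strongly basic stretch, but that reflects binding after entry and doesn't mean they are imported any better.

Your details also support the straightforward reading:

- The same pattern appears in live transfected cells, so it isn't an artefact of permeabilization or fixation.
- The signal fills the nucleoplasm around the nucleoli, which shows that the cargo is inside. Cargo that had only docked at the pores would give a rim at the nuclear envelope.

For a yes or no, I'd save a few representative fields focused through the middle of the nuclei, with the DNA stain alongside. Show them next to your negative control at the same exposure and display range. A short statement in the legend that the reporter accumulated in the nucleoplasm and was excluded from nucleoli is all the explanation it needs.

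If someone later asks for numbers, the same images should do, provided they aren't saturated and you keep the raw files. Draw whole-nucleus masks from the DNA channel, fill any holes, and compare background-subtracted mean GFP intensity with the negative control. Including the nucleoli lowers the mean a little, but it won't change your conclusion as long as you treat every sample alike. Avoid making the masks from GFP, since that would miss the negative nuclei.

The dark nucleoli also make a handy focusing aid, because when their edges look crisp you are in a plane inside the nucleus. You can carry on with the reporter and protocol as they are.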